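**Ligand-free reference structures**

Wheat lacking the zinc transporter MTP1 is sterile with or without added zinc, which suggests at a glance that zinc is irrelevant. In fact, ordinary compost already supplies enough to poison its flowers. Fertility returns with washed roots and a very low zinc feed.

Similarly, the human ion channel TRPM2 seems permanently inactivated after a routine calcium-free wash, probably because it grips residual calcium. A stronger calcium-binding agent allows partial recovery. In neither case does adding none mean having none.

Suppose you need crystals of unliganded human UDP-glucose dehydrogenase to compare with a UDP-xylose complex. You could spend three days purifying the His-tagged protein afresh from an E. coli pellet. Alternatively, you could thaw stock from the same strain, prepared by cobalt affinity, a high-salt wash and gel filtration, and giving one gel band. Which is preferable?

Calling the stock unliganded relies on nobody having added ligand, yet its source can provide one. Like compost, E. coli supplies the dose, here the inhibitor UDP-4-keto-xylose. As with the channel, routine washing fails. The compound stabilises the inactive hexamer, causing a lag and inflated Km values, and although crystallisation can dislodge it, you can't count on every site being empty. Purify afresh, using this enzyme's particular remedy:

1. Load the column and complete the usual washes.
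2. Apply glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak has cleared.
3. Elute with 300 mM imidazole and dialyse.
4. Boil and spin a concentrated aliquot. If its supernatant shows nucleotide at 262 nm, extend the borate wash before setting trays.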